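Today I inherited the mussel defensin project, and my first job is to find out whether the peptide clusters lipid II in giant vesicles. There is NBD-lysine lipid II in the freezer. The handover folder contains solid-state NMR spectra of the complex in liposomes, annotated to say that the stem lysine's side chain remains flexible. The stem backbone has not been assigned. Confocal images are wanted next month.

That flexible side chain tempts me to use the freezer stock, but the defensin could still be clamping the backbone beneath it. A dye there might then erase real clustering. Since I cannot call the stem uninvolved, I will put NBD on the tail's omega end and compare treated and untreated vesicles at roughly 0.4 mol% probe.

The precedent is slim, and my peptide might touch the tail too. I will therefore book atomic force microscopy to verify assembly with 1 mol% native lipid II, including membranes without it.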